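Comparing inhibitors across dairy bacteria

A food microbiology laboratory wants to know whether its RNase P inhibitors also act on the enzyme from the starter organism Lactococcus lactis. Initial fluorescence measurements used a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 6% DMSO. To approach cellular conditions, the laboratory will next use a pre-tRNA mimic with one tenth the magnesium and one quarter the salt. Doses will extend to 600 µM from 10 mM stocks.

The first task is to titrate the solvent alone against the new substrate in the new buffer. Initial rates are measured at 0, 0.5, 1, 2, 6 and 10% DMSO, and each is divided by the solvent-free rate. Only concentrations with a quotient near one are suitable.

Reusing the earlier solvent level is unreliable even with identical enzyme. Bacterial RNase P may tolerate 30% DMSO under minihelix conditions but only about 2% under more native ones. The mechanism is unsettled and few enzymes have been examined, so the titration decides each case.

The required percentage equals 100 × highest dose / stock concentration, here 6%. Inhibition should be expected at that level, although DMSO can stay if none appears. A 2% limit calls for either 30 mM stocks or fresh solid dissolved in PEG 200. The latter can serve at 10% final, subject to its own solubility and rate checks.

Curves are then collected in the linear phase, alongside solvent-free controls, and confirmed on a denaturing gel. Species should be compared under matching conditions, because potency shifts between assays.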